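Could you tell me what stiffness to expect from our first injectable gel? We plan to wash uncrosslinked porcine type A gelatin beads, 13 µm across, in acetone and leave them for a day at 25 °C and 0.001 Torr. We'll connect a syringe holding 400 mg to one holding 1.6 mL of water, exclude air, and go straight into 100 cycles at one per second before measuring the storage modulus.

Your material starts dry and has only 100 seconds both to take up water and to be worked into a gel. Whenever wetting and processing share so short a window, the outcome depends on how fast the liquid gets in. That speed can depend on how the solid was dried, even when two powders end up equally dry.

Here, shear joins bead surfaces once they are hydrated. Gelatin beads dried at your pressure take about six seconds to absorb a droplet, where air-dried ones take about one. The molecular reason is unknown, but many of your strokes will probably be spent on beads that can't yet stick. Air-dried beads of your size give roughly 120 Pa with this recipe. Expect less, and don't take that lower figure as the limit of your formulation.

High vacuum slows these beads' hydration, and so their gelation, even with no heating. If you want to mix straight away, spread them thinly in a ventilated place for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Confirm that the mass is stable, and seal them with no final spell on the pump. A 20 µL droplet should vanish into the powder in about a second. Any beads that do go under vacuum should sit in their water for 60 minutes before the first stroke.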